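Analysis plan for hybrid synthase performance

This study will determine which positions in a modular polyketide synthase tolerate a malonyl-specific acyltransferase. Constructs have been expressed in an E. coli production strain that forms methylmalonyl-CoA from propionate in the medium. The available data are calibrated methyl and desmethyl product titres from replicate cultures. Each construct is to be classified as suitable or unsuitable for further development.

Classifying these data immediately could reject functional constructs, because scarce native malonyl-CoA can make methyl product dominate despite malonyl selectivity. We will therefore cross the presence of matBC, which provides malonate import and activation, with 0 or 20 mM malonate, keeping propionate at 20 mM. Both titres and their molar ratio will be reported for every condition. Only cultures receiving genes and malonate will determine suitability. Shifts above a hundredfold are possible, but their generality is uncertain. We will check that desmethyl titre increases, and leave unresponsive constructs unclassified until higher malonyl-CoA is confirmed.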